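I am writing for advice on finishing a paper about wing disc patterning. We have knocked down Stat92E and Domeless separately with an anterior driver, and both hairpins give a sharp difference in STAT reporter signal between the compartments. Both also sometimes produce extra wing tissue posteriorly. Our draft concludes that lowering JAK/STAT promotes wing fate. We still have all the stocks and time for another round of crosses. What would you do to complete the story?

Measure the posterior reporter against the posterior of separate control discs before keeping that conclusion. The cells making extra wing probably have too much JAK/STAT activity. This pathway restricts production of its own ligand, Unpaired (Upd), so both hairpins create an anterior excess that reaches responsive cells next door. Comparing the halves of one disc conceals that rise, and agreement between the hairpins cannot exclude it.

1. Grow driver-only controls beside both knockdowns, matching temperature, stage and imaging settings. Subtract background, then divide each compartment's signal by the control mean for the same region. Expect values below one anteriorly and above one posteriorly. Neither the size nor the reach of the increase is established, so also plot intensity against distance from the boundary.

2. Locate the ligand source with upd in situs from early to late third instar. Controls should refine a broad distal domain into five hinge spots, whereas depleted tissue should keep stronger, unresolved expression. For evidence independent of RNAi, ask whether stat92E mutant clones retain upd in the pouch.

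3. Document the fate change alongside a compartment marker. Look for reduced mirror and ectopic Nubbin in cells outside the driver domain.

4. Repeat the anterior inhibition with dominant-negative Dome. It lacks the intracellular domain but still binds Upd, so the posterior should be spared. Check the anterior reporter too, as this block can be milder.

5. Combine that construct with a dome hairpin directed against the missing intracellular region, leaving the trap intact. Loss of the extra wings would implicate escaping ligand. Support for this rescue rests on wing fate, so image the reporter as well.

Do not use a posterior driver as a reciprocal control, because posterior cells need the pathway for survival and cycling and that compartment will shrink severely. If the predictions hold, write that anterior knockdown induces wing fate by overactivating neighbouring cells. These experiments will not show that Stat92E represses upd directly.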